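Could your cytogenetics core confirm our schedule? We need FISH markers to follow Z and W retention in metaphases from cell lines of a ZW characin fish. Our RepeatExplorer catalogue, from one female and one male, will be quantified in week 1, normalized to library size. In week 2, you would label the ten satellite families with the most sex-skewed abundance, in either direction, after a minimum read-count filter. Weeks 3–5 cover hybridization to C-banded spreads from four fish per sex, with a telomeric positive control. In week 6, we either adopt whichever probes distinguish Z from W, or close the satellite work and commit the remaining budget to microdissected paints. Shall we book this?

A satellite family reaches your microscope only if its read count differs sharply between two individual fish. A family massively amplified on W should pass easily. One confined to Z can differ only about twofold through chromosome dosage, and less if it also occupies autosomes. Meanwhile, autosomal arrays can vary that much between individuals regardless of sex. Library normalization and the read-count filter control depth and sampling noise, but with one fish per sex they cannot separate that polymorphism from sex linkage. Several of your ten places could therefore go to irrelevant families.

Now consider a family present in similar amounts on both sex chromosomes, but near the end of Z and beside the centromere of W. Its abundance ratio is about one, so it is discarded in week 2. Yet on a spread it could identify both chromosomes, which is exactly what following their retention requires. A family with a diagnostic sex-chromosome block and large autosomal arrays would be dropped in the same way. In week 6, you could then abandon satellites without having hybridized the useful ones.

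The probes that do reach slides get a fairer test. Four fish per sex should expose most individual polymorphisms, and C-banding provides an independent guide to a heterochromatic W. Banding can cost some target DNA, but the telomeric control would reveal a general hybridization failure. A consistent positive result would thus be credible. None of those safeguards, though, makes a negative result informative about families that were never labeled.

Book the work with a revised panel. Alongside the ten skewed families, label about ten of the most abundant remaining families regardless of sex ratio, and score position and pattern as well as presence, pairing probes in two colors to contain the slide count. Adopt any probe or combination that consistently identifies both Z and W. If this broader panel also fails, moving the budget to microdissected paints is reasonable.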